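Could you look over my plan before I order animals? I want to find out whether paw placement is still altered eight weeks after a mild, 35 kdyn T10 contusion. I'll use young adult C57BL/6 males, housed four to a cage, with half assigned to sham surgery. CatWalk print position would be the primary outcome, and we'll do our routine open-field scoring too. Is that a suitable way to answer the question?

How well print position reveals an injury depends on the strain being tested. In A/J males it can miss a mild contusion at eight weeks, probably because their shams already place their paws abnormally. Those mice need girdle and four-paw support added to the analysis. You are using C57BL/6 males, in which print position detects this injury at this time, so your choice is sound.

Familiarise the mice with the walkway and take your normal preoperative recordings. At eight weeks, have someone blind to surgery collect at least three nonstop crossings per animal, noting speeds and checking paw labels. Average print position within each mouse, compare injured mice with their C57BL/6 shams, and see whether the difference holds after accounting for speed. Present the open-field Basso scores with it.

The software will also give you a regularity index. That can miss the injury in C57BL/6, which recover almost fully, so a normal value would not cancel a change in placement. Order the animals and keep print position as your primary outcome.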